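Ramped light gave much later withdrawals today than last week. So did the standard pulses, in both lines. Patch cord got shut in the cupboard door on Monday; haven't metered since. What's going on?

The patch cord is probably damaged and delivering less light. That would delay withdrawal in both lines, with pulses recruiting fewer afferents and ramps reaching threshold later. The jacket can look fine over a cracked fiber.

Meter the tip at last week's settings, then gently flex the pinched section and watch for fluctuations. Swap in a matching spare. If power recovers, retire the old cord, since turning up the source won't fix unstable transmission. If both read low, clean the connectors and check the source and coupling.

If power is normal and steady, check spot size, distance to the paw and floor temperature. Flag all sessions since Monday, and retest a few mice at verified power before repeating the affected runs.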